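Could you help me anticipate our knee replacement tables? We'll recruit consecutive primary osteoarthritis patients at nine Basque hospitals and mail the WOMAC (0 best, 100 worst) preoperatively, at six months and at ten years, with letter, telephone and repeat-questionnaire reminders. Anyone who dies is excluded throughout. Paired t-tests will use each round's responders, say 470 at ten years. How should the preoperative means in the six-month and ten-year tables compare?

I start from the fact that a paired test keeps only people with both measurements, so each table has its own preoperative mean. If those means ended up far apart despite correct scoring and diligent reminders, the cause would have to be who entered each table.

Death would be my first suspect, because ten years removes many older, frailer patients. However, anyone who dies is excluded throughout, including from the six-month table, so both tables draw on the same survivors. That limits whom the findings describe, but it creates no gap between the baselines.

Next I wonder whether ten-year non-responders could have been much more impaired before surgery. The shift would be approximately the fraction lost multiplied by their baseline difference from those retained. If a quarter of six-month responders dropped out, they would need to have scored 20 points worse to move the mean by five points. That is roughly a whole standard deviation, which seems implausible. Everyone was impaired enough to need surgery, and replying a decade later depends more on moving house, cognition, motivation and later health. A more plausible difference of three to five points shifts the mean by only about one. Dropout related to later health could still flatter the ten-year outcome without showing at baseline.

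I expect the two preoperative means to be nearly the same, generally within one or two points, with the ten-year table's perhaps slightly lower. I would report each with its own sample size and note that the small difference reflects different responders.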